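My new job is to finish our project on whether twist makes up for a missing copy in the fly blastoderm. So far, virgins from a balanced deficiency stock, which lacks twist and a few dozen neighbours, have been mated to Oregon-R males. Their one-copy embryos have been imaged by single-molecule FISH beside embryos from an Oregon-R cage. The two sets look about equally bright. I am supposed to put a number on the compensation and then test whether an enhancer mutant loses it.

The natural first move is to divide the existing one-copy counts by the Oregon-R counts and call anything near 1 complete compensation. But those groups have different mothers. A female heterozygous for that many genes may lay altered eggs, and twist could respond even though it is transcribed zygotically. Partial compensation could then look complete. Imaging more embryos would only tighten the interval around a biased number.

What I need most is a cross that brings the deficiency in through sperm.

1. I will list the deleted genes and flag any with maternal functions.
2. I will mate deficiency males to Oregon-R virgins and compare their one-copy offspring with stage-matched Oregon-R embryos. The mothers now match, so this gives my main estimate.
3. I will repeat the original cross alongside it to measure the parental effect. The enhancer mutant gets both directions too, because a maternal boost could make absent compensation look partial.
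4. For each direction, I will compute R, the mean one-copy count over the mean two-copy count, and the recovered fraction, 2R − 1. Bootstrapping embryos will give intervals for both ratios and their difference.
5. If the ratios agree closely enough for our question, direction matters little. Otherwise I will report both and rely on the paternal one. Until then, the existing result is provisional.

Could a control spare me the cross? An allele making mRNA but no functional protein should give about 0.5 if compensation needs feedback, but it can pass that test while a maternal effect is present. Two-copy siblings share the mother, yet they cancel her influence only if it scales both classes equally.

The evidence for this effect rests on one gene and one deficiency, the factor is unknown, and the balancer may contribute. Our stock could shift expression either way or not at all, so I will measure it and borrow no correction.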